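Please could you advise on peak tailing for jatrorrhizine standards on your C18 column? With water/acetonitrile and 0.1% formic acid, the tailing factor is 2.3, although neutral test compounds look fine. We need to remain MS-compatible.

The likeliest cause is interaction between permanently charged jatrorrhizine and residual silanols, which neutral compounds barely notice. Add 10 mM ammonium formate to the aqueous phase, keep the 0.1% formic acid, and equilibrate for 20 column volumes. Ammonium competes for those sites and is MS-compatible.

If tailing persists, check these in order:

1. Test for overload by injecting a tenfold dilution in the same solvent. Cations overload C18 at surprisingly low amounts, so if the shape improves, inject less or raise the buffer to 20 mM.
2. Check the sample solvent, especially if standards are in neat methanol or acetonitrile. Dilute them in starting mobile phase and inject 1 to 2 µL on a 2.1 mm column.
3. Suspect an active or contaminated surface if dilute standards still tail. Try without the guard, replacing it if that helps, and wash the column according to its instructions.

Running at 35 to 40 °C often helps too. A tailing factor below 1.5 is a reasonable target. If you cannot reach it, switch to a C18 with a positively charged surface, such as Waters CSH C18, which generally gives good cation peaks in formic acid.

Avoid triethylamine and TFA, since both suppress ionization and linger in the system. Use polypropylene vials for dilute standards, as these alkaloids can adsorb to glass.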